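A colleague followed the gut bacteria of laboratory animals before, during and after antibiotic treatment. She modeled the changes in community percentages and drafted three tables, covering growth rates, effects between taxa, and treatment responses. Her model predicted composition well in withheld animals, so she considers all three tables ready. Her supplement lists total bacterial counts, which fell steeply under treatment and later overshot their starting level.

The growth table is the one to hold back. Good forecasts cannot validate it, because a log-ratio Lotka-Volterra model can predict composition well while its growth rates are unrelated to those from absolute abundances.

She should first calculate var(total/mean total). A result around 1 or higher is reason to withdraw her interpretation of growth. One would expect interactions to suffer most, since load multiplies only them, but they tend to remain usable, and treatment responses are sturdier still. Possibly the growth intercept soaks up the missing load effect, though that explanation is untested.

Because this pattern rests on little data, she should verify it. She can multiply smoothed proportions by mean-scaled totals, then regress log-abundance changes per day on the preceding abundances and treatment. Both this fit and her log-ratio fit should use ridge, with a penalty for each parameter class tuned on withheld animals. After subtracting the reference taxon's coefficients from the absolute fit, she should compute one correlation per table. A pooled correlation could conceal the failure in growth.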